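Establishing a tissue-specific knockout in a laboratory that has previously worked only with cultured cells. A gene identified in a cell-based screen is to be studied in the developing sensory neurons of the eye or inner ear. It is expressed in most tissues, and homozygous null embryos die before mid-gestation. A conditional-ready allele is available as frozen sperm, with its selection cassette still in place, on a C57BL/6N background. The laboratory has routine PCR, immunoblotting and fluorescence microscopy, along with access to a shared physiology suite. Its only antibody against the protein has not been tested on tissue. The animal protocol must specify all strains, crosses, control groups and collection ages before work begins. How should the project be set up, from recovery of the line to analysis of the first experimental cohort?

I would remove the cassette first, then delete with a tissue-specific Cre, allowing 12 to 15 months.

1. Recover the line by IVF and confirm the allele by PCR, including the distal loxP site.
2. Cross to a Flp deleter, assuming FRT sites, because the cassette can disrupt expression. Confirm excision and breed out Flp.
3. For retina, cross to C57BL/6J and select against the rd8 mutation carried by 6N. Both substrains carry the Cdh23 hearing loss allele, so test hearing young.
4. Choose a driver, such as Six3-Cre for early retina, the 219-kb BAC-Crx-Cre for photoreceptors or Neurog1-Cre for inner ear neurons. Map its activity with Ai14. For Crx, confirm the construct with the supplier, because the 12-kb promoter line also deletes in the pigment epithelium and brain, and with an essential gene it can disrupt retinal layering and growth.
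5. Cross Cre-positive flox/+ mice to flox/flox, giving one quarter knockouts. Use Cre-negative and Cre-positive heterozygous littermates as controls, and genotype for the deleted allele to catch germline recombination.
6. Validate the antibody on knockout and control tissue, falling back on in situ hybridization against the deleted exon.
7. Collect at E14.5, P0 and P21, with electroretinography or auditory brainstem responses at four to six weeks. Start with about six animals per genotype and age, of both sexes, scored blind.

Include the Flp and reporter strains, a backup inducible Cre with tamoxifen, and surplus genotypes in the protocol to avoid amendments.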